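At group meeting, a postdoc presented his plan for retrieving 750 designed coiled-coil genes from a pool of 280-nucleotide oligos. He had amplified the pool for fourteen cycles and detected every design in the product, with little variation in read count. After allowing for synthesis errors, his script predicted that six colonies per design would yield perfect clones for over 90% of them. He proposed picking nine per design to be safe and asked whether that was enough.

The extra three picks offer little protection. Cloning can deplete many members of a balanced pool, and further picking then mostly finds the abundant ones again. His script gives a best case that could overshoot by roughly 10 to 45 percentage points. That range is poorly established, so he should provisionally allow for half and measure his own transformants.

He needs a short outgrowth and far more independent transformants than picks. He should save some plates, scrape others carrying many times the intended pick, and sequence those plasmids with minimal PCR. Comparison with the amplicon at equal depth will reveal any skew.

The script should then average 1 − (1 − u·p·q)^N over all 750 designs. N is the number of picks, p is the frequency in the scrape, including zeros, and u and q are the pure, readable fraction and the perfect fraction among pilot clones. A low plateau calls for recloning or a smaller resynthesized pool. He should pick in batches and quit when new designs become cheaper to remake.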